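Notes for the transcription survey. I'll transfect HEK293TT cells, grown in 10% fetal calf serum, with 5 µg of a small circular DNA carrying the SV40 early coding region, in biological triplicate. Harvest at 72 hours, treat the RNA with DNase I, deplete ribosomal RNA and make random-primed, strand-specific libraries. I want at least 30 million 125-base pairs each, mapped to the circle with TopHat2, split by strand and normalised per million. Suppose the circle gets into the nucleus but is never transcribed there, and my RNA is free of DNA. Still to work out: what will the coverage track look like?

Start with where the RNA could come from. Under your assumptions the circle supplies neither transcripts nor contaminating DNA. However, HEK293TT cells carry integrated SV40 T-antigen sequences, both from their 293T parent and from an additional large T expression construct. They make RNA matching your circle whether or not you transfect them.

That RNA is spliced and exported, with most of the excised intron degraded. The mature message survives extraction, DNase and ribosomal depletion, and random priming copies it along its length. The stranded library preserves its early-sense orientation. TopHat2 then assigns it to the circle because the sequences match. Adding the ordinary human reference will not help, since it lacks these integrated constructs. Flanking vector sequence is left unmapped, and normalising per million only rescales what remains.

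This background should be substantial. At a rough 10 to 1,000 fragments per million, 30 million pairs would give 300 to 30,000 pairs over about 2.5 kb, or roughly 30-fold to 3,000-fold coverage. Even the low end would look like convincing transcription. Nucleic acids from calf serum are unlikely to contribute appreciably by comparison.

Expect strong coverage over the T-antigen exons on the early-sense strand, reproducible across all three replicates. There should be junction reads across the large T intron and a dip within it, partly filled by any small t or unspliced RNA. The opposite strand should be low, mainly reflecting imperfect strand specificity or transcription through the integrations. Sequences unique to the circle should be essentially blank, although any other elements shared with the integrated vectors may attract reads.

Sequence mock-transfected cells alongside, where you should see essentially the same track. To detect transcription from the circle itself, use a line without SV40 sequences, such as HEK293, or mark the circle with silent substitutions and count only reads covering them.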